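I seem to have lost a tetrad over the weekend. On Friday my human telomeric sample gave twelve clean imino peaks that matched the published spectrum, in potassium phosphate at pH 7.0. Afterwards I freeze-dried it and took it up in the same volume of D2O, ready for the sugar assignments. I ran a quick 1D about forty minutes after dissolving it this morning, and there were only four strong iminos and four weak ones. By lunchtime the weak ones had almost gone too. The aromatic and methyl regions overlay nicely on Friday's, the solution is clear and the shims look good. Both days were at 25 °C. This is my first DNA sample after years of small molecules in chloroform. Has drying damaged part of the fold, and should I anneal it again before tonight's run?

Your fold is fine, and there's no need to anneal. The imino protons are exchanging for deuterium, just as an OH or NH disappears after a D2O shake in chloroform. The tetrads are still there, and the matching aromatic and methyl regions are good evidence that the structure survived drying.

The pattern is what you'd expect from three stacked tetrads. The outer two are more exposed to solvent, so four of their iminos had gone before your first spectrum and the other four were fading. The four strong ones almost certainly belong to the sheltered central tetrad, where they can last for days or longer. Annealing in D2O would simply exchange those too.

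Keep this morning's spectra and note the times since dissolving, because you've done a useful exchange experiment. Compare the survivors with the published assignments for an independent check on which guanines sit in the middle.

Go ahead tonight at 25 °C, since the sugar protons don't exchange. A good set is a NOESY at 250 to 300 ms for the sequential walk, a TOCSY at about 80 ms and a COSY for the sugar spin systems. If time allows, add a NOESY at 50 to 80 ms, which picks out syn guanines by their strong H8 to H1' peaks and helps distinguish H2' from H2''. Keep any presaturation gentle, because the H3' signals lie close to residual HDO at about 4.8 ppm.

When you need all twelve iminos again, freeze-dry and redissolve in 90% H2O with 10% D2O, without adding more buffer, as the salts are still there. The outer ones will return quickly, but any deuterium in the central tetrad will be slow to leave. That is the time to anneal, with five minutes at 95 °C and slow cooling. Avoid prolonged heating while it's in D2O, because guanine H8 also exchanges when hot, and you need it for the walk.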